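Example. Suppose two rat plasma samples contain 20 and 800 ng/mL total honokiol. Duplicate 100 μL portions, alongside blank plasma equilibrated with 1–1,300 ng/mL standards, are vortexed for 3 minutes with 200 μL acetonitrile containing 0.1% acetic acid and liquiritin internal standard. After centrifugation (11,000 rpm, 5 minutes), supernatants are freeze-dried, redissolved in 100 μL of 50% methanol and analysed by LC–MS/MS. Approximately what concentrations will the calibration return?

The calibration converts each honokiol-to-liquiritin peak area ratio into a concentration, so what matters is whether honokiol behaves alike in samples and standards. Honokiol is lipophilic and extensively protein bound, which raises the question of whether some leaves with the pellet. The more polar liquiritin would not necessarily track that loss.

However, two volumes of acidified acetonitrile denature the binding proteins, and honokiol dissolves readily in the resulting mixture of roughly 67% acetonitrile. Three minutes of vortexing should release most of it. The standards were also equilibrated in plasma and precipitated in the same way, so any fraction left behind is built into the calibration slope. If recovery were, say, 80%, the samples would yield extracts equivalent to 16 and 640 ng/mL, but so would standards of 20 and 800 ng/mL, and the readings would be correct.

Could recovery differ between the low and high samples? At 266 g/mol, even 800 ng/mL is only about 3 μM, against several hundred micromolar albumin. Binding is far from saturation and the extract is far below its solubility limit, so the fraction recovered should be essentially constant. Both samples also lie within the calibrated range, and redissolving in the original 100 μL requires no dilution correction.

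The calibration will return approximately 20 and 800 ng/mL total honokiol, within ordinary assay error of roughly 10–15%, preserving the fortyfold difference.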